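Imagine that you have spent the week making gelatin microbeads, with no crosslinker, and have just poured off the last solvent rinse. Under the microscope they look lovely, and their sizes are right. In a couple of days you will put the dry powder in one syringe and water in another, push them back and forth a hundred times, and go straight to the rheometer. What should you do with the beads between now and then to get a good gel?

Many of you will reach for the high-vacuum pump, reasoning that without heat there can be no harm. But you will get beads that are slow to drink, and they have to be wet before your pushing can stick them together. You could finish your hundred cycles with the gel still lagging behind.

So spread them out and let air do the job. Give them 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. And if you have already used the pump? Keep the beads, add the water, and wait sixty minutes before you start mixing.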